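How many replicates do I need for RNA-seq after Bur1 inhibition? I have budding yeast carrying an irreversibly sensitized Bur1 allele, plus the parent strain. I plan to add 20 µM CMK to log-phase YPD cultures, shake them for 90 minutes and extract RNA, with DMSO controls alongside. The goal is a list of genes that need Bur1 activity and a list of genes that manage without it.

Three is a reasonable start, but your treatment matters more. Although CMK binds covalently, Bur1 inhibition fades in liquid. Substrate phosphorylation drops within 15 minutes and is at least partly back by 60–90. Genes that need Bur1 could be recovering by your harvest and land on the wrong list, however many replicates you run.

Labs differ in what they see, so pilot your own strain. Spot threefold dilutions beside the parent on 10 µM CMK agar and DMSO agar to confirm sensitivity. Then dose both in liquid at your working density and blot a Bur1-dependent phosphorylation at 0, 15, 60 and 90 minutes.

If the strain-specific drop holds, keep your design. If nothing drops, check the allele, drug stock and antibody. If it reverses, you can try redosing every 20–30 minutes, treating the parent identically. That tightens growth arrest in practice, but it hasn't been shown to hold phosphorylation down, so blot again.

Sequence 90-minute samples only if the blot supports them. Otherwise, harvest at 15 minutes and measure newly made RNA, which responds sooner than total RNA.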